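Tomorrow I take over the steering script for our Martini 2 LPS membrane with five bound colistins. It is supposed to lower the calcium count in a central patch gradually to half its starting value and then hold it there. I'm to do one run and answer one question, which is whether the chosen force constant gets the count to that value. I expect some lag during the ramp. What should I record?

The numbers in the output come straight from the ion coordinates. At each step, the code weights every calcium by a smooth function of its distance from the cylinder axis, adds up the weights, and applies a force according to the gap between that sum and the current target.

I know that taking out this much calcium can freeze a Martini 2 LPS patch, particularly with colistin present. That would matter if I were comparing free-energy stiffness between loadings, since I could be comparing a frozen membrane with a fluid one. Tomorrow's run yields no profile, though, and no statement about the drug. The count tells me whether the target was reached in either state, so mobility plots and water maps aren't needed to answer the question.

I'll record the time, the moving target and the actual count. Lag on the way down is acceptable, so I'll judge only the holding period, using its mean and spread. I'll fix the allowed offset beforehand, run the script as planned, and approve the force constant if the held count stays inside that margin.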